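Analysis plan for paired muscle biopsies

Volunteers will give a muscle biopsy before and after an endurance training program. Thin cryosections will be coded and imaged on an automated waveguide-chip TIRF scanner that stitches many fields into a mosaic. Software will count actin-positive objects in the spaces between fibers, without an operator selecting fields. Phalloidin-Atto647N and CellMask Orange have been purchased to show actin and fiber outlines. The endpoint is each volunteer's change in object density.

**Allocation.** Every biopsy will supply a phalloidin section and an adjacent CellMask section, processed on separate chips in separate liquids. Combined staining creates bright surface spots on waveguides, with Atto565 as well as Atto647N, and the software could count them. Subtracting baseline cannot be assumed to cancel them, since their abundance may vary between chips.

**Acquisition.** Because membrane dye adheres to the chip, each membrane region will be illuminated through the waveguide until off-tissue intensity levels out, and then captured. Sytox Green on both sections will provide regional landmarks only.

**Endpoint.** Density will equal object count divided by analyzed area, both taken from the phalloidin section. We will subtract each volunteer's baseline density from their final density.

**Quality control.** A blinded reader will check for plausible anatomy and spot-free bare waveguide. The evidence is slim and the size of the bias unknown, so spare sections will receive phalloidin with or without CellMask under identical scanner settings. Co-stained controls will not enter the endpoint. Spots with phalloidin alone will prompt a search for other causes.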